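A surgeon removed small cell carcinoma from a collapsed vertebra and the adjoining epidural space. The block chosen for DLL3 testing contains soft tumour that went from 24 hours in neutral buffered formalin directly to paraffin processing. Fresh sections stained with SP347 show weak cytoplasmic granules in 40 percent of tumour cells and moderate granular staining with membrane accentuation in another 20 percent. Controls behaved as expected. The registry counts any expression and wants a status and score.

Staining in a section reflects the antigen the cells contained, modified by the treatment they received before the antibody was applied. Tumour from bone often needs decalcification, and a day or two in formic/hydrochloric acid can weaken true SP347 staining while creating membrane staining on negative cells. After that treatment, a membranous-only result has two possible sources and must be held as indeterminate.

This block, however, went directly from formalin to paraffin processing. It never met a decalcifier, so acid can have neither removed nor added signal. Its origin in the spine does not change that. The granules are the expected pattern of DLL3, and membrane accentuation can accompany them in routinely processed tumour. Weak staining counts in the ordinary way.

The usual calculation therefore applies. The H-score is 1 × percent weak + 2 × percent moderate + 3 × percent strong cells, which here gives 40 + 40 + 0 = 80 out of 300. Report the tumour as DLL3-positive with that score, and record the cytoplasmic and membranous components. No replacement specimen is needed.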